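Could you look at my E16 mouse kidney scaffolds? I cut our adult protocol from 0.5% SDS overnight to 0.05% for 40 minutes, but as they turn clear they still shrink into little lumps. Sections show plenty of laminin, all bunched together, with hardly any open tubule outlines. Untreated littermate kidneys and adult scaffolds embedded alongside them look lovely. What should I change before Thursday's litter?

Most likely the matrix is collapsing as the cells leave. At E16 it is thin and barely crosslinked, so the cells provide much of the support. Your controls argue against embedding trouble, and less SDS alone probably won't help.

On Thursday, crosslink before any detergent: 5 minutes at room temperature in fresh 5 mM EDC in 0.1 M MES, pH 4.7, then rinse well. Unlike PFA, EDC is thought to stay outside intact cells, leaving them removable. This is a pancreas and NaOH method, so include kidneys without EDC and check laminin outlines and loss of DAPI and E-cadherin.

Compare your SDS with 0.5% Triton, following both with DNase. Keep everything submerged and photograph each step to see when shrinkage starts.

If tubules still close, embed in 1 to 2% low-melting agarose and decellularize without shaking, allowing longer for diffusion and washing. If you only need the architecture, a CLARITY-style acrylamide gel supports it from within, though it retains cellular proteins and rules out reseeding.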